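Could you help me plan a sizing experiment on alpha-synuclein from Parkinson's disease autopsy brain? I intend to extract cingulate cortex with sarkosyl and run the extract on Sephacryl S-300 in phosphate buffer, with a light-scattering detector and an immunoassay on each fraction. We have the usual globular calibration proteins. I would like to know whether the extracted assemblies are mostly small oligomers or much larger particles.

Build the plan around a size measurement that needs no column. Some detergent-treated prions from late-disease rodent brain stick to Superdex 200 in detergent-free buffer and emerge near albumin despite being large multimers. Labs' results are mixed even for prions, and the effect has not been established for your protein, resin or extraction, so treat it as something to test.

1. Give priority to velocity gradients of the extract and each column peak. A starting recipe is 4–48% iodixanol at 200,000 × g for 1 h at 4 °C, with 15–665 kDa standards. Match sample density to the top layer. Shape and density affect migration, so report bounds, and allow that scarce small species may be missed.

2. Inject sarkosyl alone at the extract's concentration. Micelles can scatter more light than dilute protein does, so leave any peak that the blank reproduces out of your protein mass calculations.

3. For an early indication, borrow the quick spin used for prions. Centrifuge 300 μL each of extract in its detergent, late peak and buffer-matched thyroglobulin at 25,000 × g for 30 min. Assay the upper half, lower half and pellet. If alpha-synuclein in the pellet exceeds that in the upper half for both samples, while thyroglobulin remains suspended, abandon the calibrated size. Any other outcome leaves size open until the gradients are read. Brain contains plenty of alpha-synuclein monomer, so some late material may really be small.

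4. Look for retention by repeating the chromatography in extraction buffer. A shift toward the void would be consistent with sticking, but would not qualify the column for sizing. Binding tests on loose resin with and without detergent, or filtration through a 300 kDa membrane, can only corroborate the other results.

Book the ultracentrifuge for your first extract, and describe a peak as small oligomers only if its sedimentation agrees.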